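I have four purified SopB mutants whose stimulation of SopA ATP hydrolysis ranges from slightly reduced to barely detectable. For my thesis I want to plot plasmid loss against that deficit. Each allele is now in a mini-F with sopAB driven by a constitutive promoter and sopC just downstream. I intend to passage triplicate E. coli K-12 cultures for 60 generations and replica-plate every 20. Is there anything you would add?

Add a two-plasmid assay. With sopAB beside sopC, your plot may look nearly flat despite the constitutive promoter, whereas separate supply can reveal hundreds-fold differences.

Move each operon onto a pSC101 vector and pair it with a sopC-only mini-F lacking killing genes. Using wild type and empty vector, find expression that gives full wild-type stability, even if it exceeds native levels. Maintain selection for pSC101 alone and sample well before generation 20. Calculate loss as 1 − (Fₙ/F₀)^(1/n), with F the mini-F-bearing fraction and n the generations. Plot both series, reading yours as tolerance and this one as a sensitized ranking.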